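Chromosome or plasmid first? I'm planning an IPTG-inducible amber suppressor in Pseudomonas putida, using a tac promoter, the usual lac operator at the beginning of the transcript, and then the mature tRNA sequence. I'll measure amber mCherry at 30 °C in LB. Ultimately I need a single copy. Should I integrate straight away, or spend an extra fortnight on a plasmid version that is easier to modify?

Best answer: What bears on your choice is that the promoter leaves some of its own sequence on a structured RNA. Such molecules often need precise ends, and a cell won't necessarily tidy up an end it has never met.

Your tRNA will carry lac operator at its 5′ end. In E. coli, the operator from a lactate promoter can silence a suppressor completely in that position. RNase P doesn't save it, and nobody knows why. Your combination may behave differently, but a dark integrant could easily be misread as too little gene dosage.

So take the plasmid route and build two versions. Keep one as drawn. In the other, put a hammerhead ribozyme between operator and tRNA, with no scar, so that it cleaves right before the tRNA's first base. That rescues the E. coli construct, while borrowing a natural leader remains untried. Test both with and without IPTG, alongside a constitutive suppressor. If only the ribozyme version responds, integrate that one.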